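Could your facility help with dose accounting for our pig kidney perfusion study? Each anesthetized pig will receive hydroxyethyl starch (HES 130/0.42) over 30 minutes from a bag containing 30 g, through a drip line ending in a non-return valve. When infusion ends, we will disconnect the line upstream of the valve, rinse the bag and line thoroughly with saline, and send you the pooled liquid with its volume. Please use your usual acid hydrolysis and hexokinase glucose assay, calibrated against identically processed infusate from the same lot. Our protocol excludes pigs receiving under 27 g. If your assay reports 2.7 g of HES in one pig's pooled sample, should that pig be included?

Subtracting 2.7 g from 30 g gives 27.3 g, only 0.3 g above the cutoff. That looks tight, but my assay error applies to the residue. The true leftover would have to exceed 3.0 g, about 11% more than reported, to change the decision, and a hexokinase assay with a measured pool volume should do comfortably better than that.

Could the chemistry read low? Hydroxyethylated glucose units do not respond like free glucose, so calibration against glucose would underestimate HES. Here, though, the calibrator is the same lot processed identically, so substitution and hydrolysis yield cancel. The saline rinse only dilutes the sample, and the reported volume accounts for that.

I also wonder about glucose from the pig. The non-return valve keeps blood out of the collected line, and disconnection is upstream of it. Even a trace of blood would inflate the apparent residue, meaning the pig had received slightly more than I calculated.

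Uncollected HES would err in the direction that matters. Some stays in the valve and cannula, but at the usual 6% concentration, 0.3 g is 5 ml, well beyond their ordinary dead volume. HES is freely soluble, so thorough rinsing should leave very little on the plastic. The bag is stated to contain 30 g, and ordinary overfill would only raise the delivered dose. I see nothing likely to use up the margin.

I would include this pig. Its estimated dose is 27.3 g, and I am confident that it meets the protocol's 27 g requirement on the accounting described.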